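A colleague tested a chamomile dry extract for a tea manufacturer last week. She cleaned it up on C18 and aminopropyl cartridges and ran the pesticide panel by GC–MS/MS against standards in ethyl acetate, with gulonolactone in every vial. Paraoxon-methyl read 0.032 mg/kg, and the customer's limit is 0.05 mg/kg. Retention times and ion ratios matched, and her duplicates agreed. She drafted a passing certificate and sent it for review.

The certificate should wait. In herbal extracts, paraoxon-methyl and fenchlorphos oxon can read about half their true level against solvent standards, even with gulonolactone in both. Analysts expect oxons to read high because matrix shields active sites, but protectant and matrix together may suppress these two. Retention times, ion ratios and precision can all pass while this happens.

Provisionally doubled, her reading is 0.064 mg/kg, which exceeds the limit. That is only grounds for holding the lot, since the evidence is narrow, the mechanism is unproven and chamomile may behave differently. She can find out as follows.

1. Prepare solvent standards (A), chamomile extract spiked after cleanup (B) and chamomile spiked before extraction (C), at equivalent levels bracketing 0.05 mg/kg.
2. Run each in triplicate, with and without gulonolactone, and subtract unspiked responses.
3. Calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as R = C/A.
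4. If B/A is low, change the calibration or protectant. If C/B is low, change the preparation. Aminopropyl eluted with ethyl acetate is a sensible start, whereas PSA and bare silica can lose polar analytes.
5. Require R of 70–120% and RSD of at most 20% under the final conditions.
6. For any analyte that fails, try a protectant-free injection, matrix-matched calibration or standard addition. Verify the remedy with an independent spike at the limit, and then requantify the lot.

She should decide separately for each analyte, because the same protectant can improve profenofos, cyhalothrin, deltamethrin and δ-HCH. Any change of protectant means revalidating the whole panel. Until a remedy is verified, a failing analyte is not quantifiable, and its reading divided by R is only an estimate.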